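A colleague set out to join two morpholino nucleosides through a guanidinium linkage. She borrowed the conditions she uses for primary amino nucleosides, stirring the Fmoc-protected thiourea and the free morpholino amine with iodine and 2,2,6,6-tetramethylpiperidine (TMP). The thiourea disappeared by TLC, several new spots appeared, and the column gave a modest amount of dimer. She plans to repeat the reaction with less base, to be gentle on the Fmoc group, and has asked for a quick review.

She should change the base to N-ethylmorpholine (NEM). Iodine turns the thiourea into a carbodiimide, and TMP, a secondary amine, competes with the morpholino NH for it despite its bulk. TMP adducts become the major side products, and using less still leaves the competitor in the flask. NEM is tertiary and cannot form a stable guanidine. She should use a large excess, which raises the yield and leaves Fmoc intact.

For the repeat, she can dissolve 0.11 mmol of amine in 2–4 mL of dry dichloromethane, then add 0.12 mmol of iodine, 1–2 mmol of NEM and finally 0.10 mmol of thiourea. These amounts are starting points. After stirring at room temperature until the thiourea is consumed, she should evaporate, extract with ethyl acetate, wash with aqueous thiosulfate and purify.

A vanished TLC spot does not prove coupling. The product has a neutral mass of thiourea + amine − 33.99 Da, and any saved crude can be checked for the TMP adduct at thiourea + 107.16 Da. Her primary amine couplings can stay as they are.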